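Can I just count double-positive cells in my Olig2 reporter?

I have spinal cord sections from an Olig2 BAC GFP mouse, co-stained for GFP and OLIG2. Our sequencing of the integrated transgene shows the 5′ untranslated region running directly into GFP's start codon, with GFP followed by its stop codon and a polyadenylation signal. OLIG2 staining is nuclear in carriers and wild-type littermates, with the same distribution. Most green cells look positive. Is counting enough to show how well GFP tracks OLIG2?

Yes, go ahead and count. Co-staining becomes circular when a reporter retains an in-frame piece of the native protein that the antibody recognizes. Your sequence shows that GFP carries no OLIG2 residues, and the normal nuclear staining fits that.

Score the channels separately in single confocal planes, including dim cells. Divide double-positive cells by all GFP-positive cells to learn how specific the reporter is, then by all OLIG2-positive cells to learn how much of the population it captures. Report both fractions for each animal.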